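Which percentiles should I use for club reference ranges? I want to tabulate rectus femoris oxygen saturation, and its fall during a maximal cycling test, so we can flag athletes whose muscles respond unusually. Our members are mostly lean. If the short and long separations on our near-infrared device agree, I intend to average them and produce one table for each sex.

Best answer: Before choosing percentiles, measure everyone's fat at the probe site with skinfold calipers. Even lean athletes show smaller falls under thicker fat, so your table could flag an ordinary muscle as unusual. Separations that agree can both be biased.

Use a single test protocol and plot each member's fall, from gentle pedalling to exhaustion, against thickness, within sex and at similar fitness where feasible. If thicker sites show smaller falls, try thickness-adjusted ranges first and check who is still flagged. Make thickness a required field on the club's test form.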